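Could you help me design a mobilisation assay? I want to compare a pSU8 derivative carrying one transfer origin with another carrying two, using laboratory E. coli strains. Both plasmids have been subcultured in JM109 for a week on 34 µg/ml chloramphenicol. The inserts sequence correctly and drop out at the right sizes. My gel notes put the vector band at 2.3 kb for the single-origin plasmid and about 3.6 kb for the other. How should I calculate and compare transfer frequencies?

Replace the two-origin donor first, because your plasmids now differ by more than an origin. Its backbone has gained 1.3 kb, which suggests IS10 upstream of cat. JM109 can harbour IS10 despite its listed genotype, and ordinary chloramphenicol doses can select this insertion in difficult constructs. Insert sequencing cannot reveal it.

1. Amplify and sequence the cat promoter region, looking for IS10 between 9 bp direct repeats.
2. Recover unaffected clones from your earliest DNA. Grow both constructs at about 10 µg/ml from transformation onwards, after checking that this stops plasmid-free donors and recipients. Minimise subculturing, and consider verified IS10-free strains.
3. Digest DNA from each donor culture with enzymes that do not cut IS10. Reject cultures with a 3.6 kb backbone, even alongside the normal band.
4. Mate independent cultures under identical conditions, divide transconjugants by donors, and compare the log frequencies. Keep chloramphenicol low on the counting plates too, or recovery may partly reflect altered resistance.

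Support for the lower dose is limited, so check backbones in some transconjugants as well.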